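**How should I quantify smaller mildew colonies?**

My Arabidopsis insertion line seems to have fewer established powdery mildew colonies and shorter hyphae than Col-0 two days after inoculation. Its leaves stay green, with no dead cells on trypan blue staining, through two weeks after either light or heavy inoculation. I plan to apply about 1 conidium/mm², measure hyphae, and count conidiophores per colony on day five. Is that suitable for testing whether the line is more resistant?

Yes, that design fits your line.

Early counts on sparse colonies can mislead when a mutant develops chlorosis or necrosis several days into infection. A low dose may postpone that response until after scoring, which is why such mutants need about 100 conidia/mm² and a count per leaf area on day seven. Your leaves stay green and alive for two weeks even under heavy inoculum, so there is no late tissue death to wait for. The difference you suspect arises during establishment, where isolated colonies are most informative.

1. Raise the line and Col-0 side by side until they are about three weeks old, allowing separate plants for each harvest.
2. Mix their positions and inoculate them together at about 1 conidium/mm². Check the density and evenness with agar-coated coverslips among the pots.
3. Sample daily through day four and stain with trypan blue. Around ten plants per genotype at each harvest is a reasonable start.
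4. On the day-two leaves, record the fraction of germinated spores that have produced secondary hyphae. This captures failures to establish, which measurements of successful colonies would miss.
5. Photograph randomly chosen isolated colonies at each time point and trace their total hyphal length.
6. On day five, stain another set and count mature conidiophores per isolated colony. Include colonies that have none, and score with the genotype labels hidden.
7. Average the colonies within each plant, compare genotypes using those averages, and repeat the inoculation on another occasion.

A lower establishment fraction would suggest resistance at or near penetration. Shorter hyphae and fewer conidiophores per colony would show that growth is also slowed or delayed in the colonies that do establish. If those differences hold in the repeat, you can report early resistance from this assay as planned.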